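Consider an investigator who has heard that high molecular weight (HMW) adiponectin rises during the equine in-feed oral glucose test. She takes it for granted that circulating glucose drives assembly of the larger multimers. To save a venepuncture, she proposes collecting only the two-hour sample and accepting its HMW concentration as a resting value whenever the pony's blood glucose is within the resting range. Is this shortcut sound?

Draw HMW adiponectin before the meal in every pony, after three hours without hay or concentrates. Across horses and ponies, the median is roughly 20–50% higher at two hours. The meal is probably responsible, but glucose-driven assembly is only one possibility, and the carrier feed or handling might shift the reading instead. Normal blood glucose therefore cannot certify a resting HMW value. A fixed correction also fails, since responses vary and about a third of animals show no rise. Keep the extra venepuncture, and compare its result only with other resting values.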